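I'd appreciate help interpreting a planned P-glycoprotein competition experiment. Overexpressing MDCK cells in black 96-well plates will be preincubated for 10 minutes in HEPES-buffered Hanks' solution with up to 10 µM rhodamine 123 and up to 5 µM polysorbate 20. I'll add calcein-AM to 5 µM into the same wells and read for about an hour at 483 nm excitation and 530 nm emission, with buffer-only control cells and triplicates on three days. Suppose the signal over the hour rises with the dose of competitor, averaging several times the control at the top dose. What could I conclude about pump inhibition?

Let's list what is in the well when we read it. Buffer and 5 µM polysorbate contribute negligible fluorescence, and that little detergent is unlikely to damage cells. Rhodamine 123, though, absorbs near 505 nm and emits near 530 nm, so our settings detect it very well, and we never wash it out.

How big is that contribution? We have up to 10 µM of a bright dye throughout the well, against calcein forming in one thin cell layer that actively expels its precursor. Rhodamine could easily supply several times the control signal, rising with dose even if the pump were untouched. Buffer-only cells cannot reveal this.

Could we use slopes instead? That removes a constant offset, but rhodamine also enters mitochondria, where its fluorescence shifts and quenches, so the background may drift. A large offset could also saturate the detector.

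So we can't conclude that the pump is inhibited, and the rise is most likely mainly rhodamine's own fluorescence. We should check whether it is already present at the first read, run matching cells at every dose without calcein-AM, subtract those time courses and compare the remaining slopes with a full-inhibition control such as zosuquidar. Polysorbate may cause some real inhibition, which we should test separately without rhodamine. A nonfluorescent competitor would be cleaner still.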